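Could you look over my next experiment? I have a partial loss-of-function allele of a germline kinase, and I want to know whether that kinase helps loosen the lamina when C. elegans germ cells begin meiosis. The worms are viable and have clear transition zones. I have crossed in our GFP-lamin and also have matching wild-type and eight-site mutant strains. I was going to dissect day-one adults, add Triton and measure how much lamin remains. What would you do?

First, measure lamin redistribution in gonads that never see detergent. A weakened kinase may leave enough phosphorylation for Triton to strip the rim, yet too little for lamin to relocate normally.

For all three strains, capture mitotic and crescent-shaped transition-zone nuclei in single confocal sections through their middles. Expose until the nucleoplasm clears background. Subtract background from the mean rim and interior intensities, then divide rim by interior. Each gonad's score is its average transition-zone ratio over its average mitotic ratio. Expect wild type below 1, and test the genotypes against each other using those scores. This readout has only been lightly validated, so let a pilot determine how many gonads you need.

Run your extraction alongside it: five minutes in 0.5% Triton X-100/PBS, ten in 2% formaldehyde, a wash, and imaging within a day. Relative to mitotic rims, early meiotic rims should fade in wild type and persist in the eight-site strain.

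A score shifted toward 1 indicates a partial defect if extraction is normal, and a strong one if lamin resists. If neither changes, report no detectable effect of this allele.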